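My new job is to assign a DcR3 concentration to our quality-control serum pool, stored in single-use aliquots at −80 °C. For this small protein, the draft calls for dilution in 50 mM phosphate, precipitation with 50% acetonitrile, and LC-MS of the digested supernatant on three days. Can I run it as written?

Repeated thawing would be most people's concern, but single-use aliquots dispose of that.

However, I'd be splitting the sample and inspecting one side. Targets follow their own affinities at a split, whichever side we intend to keep. Surveys of deer hides can miss a parasitic worm because its nodules mostly stay on the carcass at skinning. My carcass is the pellet, and DcR3 left there would give the pool too low a value for every later run.

I won't use phosphate. It brings small proteins down at lower solvent percentages, by an unknown mechanism, leaving no setting that removes albumin and spares them. Plain water does offer one, around 60%. I'll combine serum, water and acetonitrile at 1:1:3, with no extra denaturant, sonicate for ten minutes, and spin at 12,000 × g for ten. Before assigning a value, I'll compare intact DcR3 spiked into serum with the same amount spiked into finished supernatant.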